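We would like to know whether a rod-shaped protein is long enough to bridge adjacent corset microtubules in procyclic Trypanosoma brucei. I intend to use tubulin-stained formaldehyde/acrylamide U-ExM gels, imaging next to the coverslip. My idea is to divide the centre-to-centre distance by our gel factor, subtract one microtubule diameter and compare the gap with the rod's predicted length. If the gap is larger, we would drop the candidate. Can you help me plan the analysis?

Corset spacing in these preparations is about a quarter wider than electron microscopy (EM) and the gel factor predict, although cell length and axoneme diameter follow the gel. Your division would carry that excess over, and subtracting a fixed diameter would make it proportionally larger, so you could reject a good candidate.

Do not simply remove the quarter. Composition probably makes structures expand unequally, but a low EM reference or spreading on the glass could also account for it. A native gap needs an independent reference for the corset.

Your gels can supply the expanded spacing. Measure the gel factor, record confocal stacks (50–100 nm pixels, 100 nm z-steps) and average-project about ten patches parallel to the image plane. Search each complete Fourier spectrum for the strongest periodic band, whose reciprocal frequency is the spacing. On inverse transformation, that band should hold most of the pattern and its complement should not.

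Report this expanded value with the gel factor. Keep the candidate, and judge its reach against an independent measurement of unexpanded corsets.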